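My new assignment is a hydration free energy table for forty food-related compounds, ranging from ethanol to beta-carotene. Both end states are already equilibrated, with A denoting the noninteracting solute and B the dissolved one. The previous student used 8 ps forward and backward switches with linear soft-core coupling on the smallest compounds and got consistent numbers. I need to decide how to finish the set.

Success with ethanol tells me little about carotene, which must displace far more water. A linear ramp lets that water linger and then drives it out irreversibly. I want coupling that responds to the delay.

Enveloping distribution sampling does this if s is negative and the offset travels. Keeping the soft cores, I'll use U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Every compound needs its own calibration from the end-state means μ and standard deviations σ of ΔU = U_B−U_A, screened for singular overlaps. The offset is E = (1−λ)μ_A + λμ_B, and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Whenever trapped water keeps ΔU above E, the solute pushes harder and makes room earlier.

I'll begin at α = −10 and adjust it by pilot dissipation. Near zero I'd be back to linear mixing, while extreme negative values would squeeze the intermediate distributions too much.

The work from both linear λ ramps must include the shifting offset, and each table entry is the Bennett estimate plus μ_B. I expect the small compounds to gain little.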